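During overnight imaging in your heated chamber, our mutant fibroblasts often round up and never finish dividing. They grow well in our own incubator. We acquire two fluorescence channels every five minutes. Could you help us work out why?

My best bet is that the chamber runs warmer than your mutant tolerates, with phototoxicity next. Measure the medium in a spare dish with a fine probe after an hour's equilibration, and adjust it to match your incubator.

Then run mutant and parental cells overnight, with some fields imaged as usual and a separate well in occasional brightfield only. If only illuminated cells stall, cut the light severalfold, bin 2 × 2, image every ten minutes and drop any violet excitation or live DNA dye.

If unilluminated cells also stall at the correct temperature, suspect pH or evaporation. Purple medium calls for checking the 5% CO2 supply or adding 20 mM HEPES, while volume loss calls for better humidification. Meanwhile, fixed time points from your incubator can keep the experiment moving.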